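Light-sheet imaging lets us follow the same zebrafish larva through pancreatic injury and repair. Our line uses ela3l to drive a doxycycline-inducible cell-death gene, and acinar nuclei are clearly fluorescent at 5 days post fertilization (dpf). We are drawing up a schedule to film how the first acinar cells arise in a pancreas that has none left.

Suppose a fraction u of acinar-lineage cells does not yet express the transgene during treatment, and the drug kills a fraction k of the rest. The surviving fraction is

f = u + (1 − u)(1 − k).

Raising the dose can bring k toward one, but f cannot fall below u. Brightness reports only on expressing cells. Rapid proliferation probably keeps replenishing the immature pool, and even a few percent can expand enough to obscure progenitors. Lowering u therefore means waiting for proliferation to decline, at about 7 dpf in acinar tissue.

Locate that decline with 48-hour EdU labeling of untreated siblings at successive ages, and begin doxycycline afterward. Establish this system's exposure time and pilot an earlier start too, because the escape mechanism is inferred.

Image every two days from washout to day 8. Estimate f as treated volume divided by age-matched control volume at days 2–4, after clearance and before regrowth erases the difference, and verify it by counting nuclei. If fixed siblings commonly show EdU-positive acinar cells through day 4, begin later. Include a ptf1a reporter to follow the spared ela3l-negative cells, the likely founders.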